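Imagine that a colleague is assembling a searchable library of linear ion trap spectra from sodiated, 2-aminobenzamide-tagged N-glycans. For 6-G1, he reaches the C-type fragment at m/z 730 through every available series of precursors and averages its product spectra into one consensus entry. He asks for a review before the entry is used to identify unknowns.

Split the entry by cleavage order. This fragment's 60, 90 and 120 Da losses are about 5:3.5:1 after core-last cleavage and 4:6:1 after 3-arm-last cleavage. Averaging blurs two real patterns, so pure 6-G1 could match poorly or be flagged as mixed.

Store each spectrum with its precursor path and compare queries only with the corresponding entry. Never let the search call 1→3 merely because the 90 Da loss leads. Require a fivefold margin over both other losses, and confirm hits by acquiring the opposite order.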